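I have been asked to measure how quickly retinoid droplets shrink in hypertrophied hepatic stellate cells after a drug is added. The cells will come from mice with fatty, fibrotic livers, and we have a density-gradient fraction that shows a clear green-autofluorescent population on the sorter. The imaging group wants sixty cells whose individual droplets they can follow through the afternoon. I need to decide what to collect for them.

Everything depends on getting discrete droplets. My instinct is to take the most granular green events, but those mostly emerge opaque and diffusely fluorescent, while still passing a purity check. So I will cap side scatter. I will plot it linearly, preferably from the 561 nm laser, against logarithmic green fluorescence and collect the medium band of the bright cloud. Only about half will be intact, so I need 120–180 cells after losses. The evidence for this boundary is narrow, so I will inspect test sorts of both bands first.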